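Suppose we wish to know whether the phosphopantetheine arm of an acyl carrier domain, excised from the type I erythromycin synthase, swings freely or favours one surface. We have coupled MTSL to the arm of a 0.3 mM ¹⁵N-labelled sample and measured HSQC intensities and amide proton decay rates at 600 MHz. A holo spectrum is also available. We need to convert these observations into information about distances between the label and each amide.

Each measured rate is a sum, R₂(paramagnetic) = R₂(intrinsic) + Γ₂, where Γ₂ is proportional to ⟨r⁻⁶⟩. Isolating Γ₂ therefore requires a diamagnetic sample with the same conformations. For total transfer time t, the peak height ratio is then approximately

Q = R₂(intrinsic)exp(−Γ₂t)/[R₂(intrinsic) + Γ₂].

Now let the reference occupy two long-lived states. A component with population p has only that fraction of the intensity, so the apparent ratio becomes Q/p. With similar populations, the ratio roughly doubles, Γ₂ is underestimated, and the distance comes out too long.

The analogue ATSL can cause exactly this splitting at the most informative amides by restricting the arm. Conformers weigh the same, so an intact mass cannot reveal it.

It follows that we should alter the label as little as possible, and reduction adds just one hydrogen atom. After completing the paramagnetic measurements, treat that sample with fivefold excess ascorbic acid for two hours at 25 °C. Check the pH, let peak recovery finish, remeasure, and subtract the reduced rates from the paramagnetic ones. How widely splitting occurs is unknown, so confirm against the holo spectrum that each amide gives one peak.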